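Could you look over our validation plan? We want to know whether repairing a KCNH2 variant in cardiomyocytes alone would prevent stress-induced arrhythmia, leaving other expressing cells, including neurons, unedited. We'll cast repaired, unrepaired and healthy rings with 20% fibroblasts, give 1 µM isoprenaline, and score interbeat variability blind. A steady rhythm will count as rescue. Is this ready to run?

Your pass mark is the absence of a failure, in a preparation that lacks one source of real-life strain. When a test never provokes the event, effective and ineffective treatments look alike. Cell biologists meet this with splicing inhibitors, which suppress the RNA granules that form under stress. In resting cells the suppression is invisible, because there are hardly any granules to prevent.

Your missing strain is input from nerves that would still carry the variant. Even unrepaired rings may pass without it, and you could approve a repair that leaves the trigger intact.

So I would change the challenge first. KCNH2 variants can render sympathetic neurons hyperactive, and stimulating them produces irregular beating despite propranolol, while isoprenaline makes mutant tissue steadier. The evidence is narrow, but neurons with at least one variant can upset even healthy muscle.

Fuse unrepaired sympathetic organoids to both repaired and unrepaired rings, include all-healthy tissues, and culture for six weeks. Record a baseline, apply 100 nM atropine followed by 30 µM nicotine, and analyse the first 30 seconds. Claim rescue only if unrepaired muscle turns irregular while repaired muscle responds with smooth acceleration.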